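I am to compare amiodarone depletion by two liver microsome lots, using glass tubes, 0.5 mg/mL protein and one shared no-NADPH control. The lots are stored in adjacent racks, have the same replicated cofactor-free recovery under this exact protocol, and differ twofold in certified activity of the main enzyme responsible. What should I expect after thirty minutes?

One background measurement will stand in for two materials. That goes wrong when their backgrounds differ, because the difference gets credited to the process being studied. With hydrophobic drugs, microsome preparations can differ in non-metabolic loss by tens of percentage points, enough for a borrowed control to invent all the apparent turnover.

But that requires unequal recovery, and these lots have equal recovery with this drug under my conditions. Either would supply the same number to subtract.

I expect the more active lot to deplete more drug, though not necessarily twice as much, since the reaction may slow. I'll use the shared control as planned, subtract the parent remaining with NADPH from that remaining without it, and express each difference as a percentage of starting drug.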